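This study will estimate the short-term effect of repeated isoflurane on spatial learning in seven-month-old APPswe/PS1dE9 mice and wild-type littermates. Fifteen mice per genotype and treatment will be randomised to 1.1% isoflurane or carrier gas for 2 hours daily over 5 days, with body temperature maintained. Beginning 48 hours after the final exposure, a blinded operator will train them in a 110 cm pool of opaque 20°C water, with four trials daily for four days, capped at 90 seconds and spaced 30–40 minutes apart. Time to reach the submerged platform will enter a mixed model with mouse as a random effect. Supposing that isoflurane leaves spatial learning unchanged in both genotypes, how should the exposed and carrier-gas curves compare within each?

Escape time depends on both route and speed, so I need to ask whether exposed mice could swim differently despite learning equally well. Isoflurane is exhaled quickly and barely metabolised, and 48 hours is ample recovery from light, normothermic anaesthesia. Shifting a 40-second latency by a noticeable eight seconds would take roughly a 20% loss of speed, which I find implausible by then. The transgene might affect speed or floating, but it is shared by both arms of each within-genotype comparison. Tracked speed and path length would confirm this easily.

I also consider the 20°C water, which can chill mice and slow them over successive trials. However, swims last at most 90 seconds, and 30 to 40 minutes allows dried mice to rewarm. To separate the curves, chilling would have to affect previously exposed animals more, and I see no good reason for that.

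Within each genotype, I expect the isoflurane and carrier-gas curves to fall together over the four days and overlap within sampling error, with no systematic treatment effect or treatment-by-day interaction. The transgenic pair may lie above the wild-type pair or decline more slowly, but exposure should not separate either pair.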